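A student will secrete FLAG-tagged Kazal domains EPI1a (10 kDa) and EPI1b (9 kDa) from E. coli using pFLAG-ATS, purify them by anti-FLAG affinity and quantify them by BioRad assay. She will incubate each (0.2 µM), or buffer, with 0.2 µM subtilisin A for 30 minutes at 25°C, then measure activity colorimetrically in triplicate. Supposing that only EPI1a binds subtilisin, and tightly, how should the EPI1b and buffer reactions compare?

A Kazal domain inhibits by lodging its reactive loop in the protease's active site, forming a 1:1 complex that excludes substrate. The colour measures substrate cleaved by whatever enzyme remains free, so a domain that does not bind leaves the full 0.2 µM subtilisin available. EPI1b could in principle compete as an ordinary protein substrate, but 0.2 µM is only 1.8 µg/ml, negligible beside the large excess of assay substrate. Any self-digestion of subtilisin during the 30 minutes is shared by both reactions.

The EPI1b and buffer reactions should therefore show the same full activity, within the scatter of the triplicates, while equimolar EPI1a should remove most of it.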